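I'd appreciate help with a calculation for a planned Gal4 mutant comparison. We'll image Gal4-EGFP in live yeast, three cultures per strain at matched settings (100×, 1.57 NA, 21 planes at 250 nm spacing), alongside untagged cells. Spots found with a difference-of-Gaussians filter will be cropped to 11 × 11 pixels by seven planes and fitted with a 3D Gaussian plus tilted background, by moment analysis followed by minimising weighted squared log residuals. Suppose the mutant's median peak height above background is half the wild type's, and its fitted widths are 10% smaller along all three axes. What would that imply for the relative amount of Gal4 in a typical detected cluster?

The amount of Gal4-EGFP should follow the integrated fluorescence above background. For a 3D Gaussian, that is proportional to peak height multiplied by all three widths, so I need to decide whether the width change belongs in the calculation.

Could the fit make a spot look narrower merely because it is dimmer? That would happen if size were measured at a fixed threshold, and moment estimates can also be sensitive to noise and background. Here, though, the moments only start the optimisation, and height, widths and background are then fitted as separate parameters. Log residuals change how pixels are weighted, but a Gaussian of half the height is still best fitted by the same widths. Noise adds scatter and some bias near the detection limit, but to explain this result it would have to shift the median by 10% along every axis. Nothing given suggests that, and refitting wild-type spots dimmed to half, with realistic noise, would check it.

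I also wonder whether the crop cuts off the broader spots. Seven planes span 1.5 μm, against an axial standard deviation of roughly 0.25 to 0.3 μm for a small spot, and 11 pixels should similarly cover the lateral profile at usual camera sampling. The fitted integral includes the tails anyway, so I expect little effect on the ratio.

I therefore get 0.5 × 0.9 × 0.9 × 0.9, or about 0.36. A typical detected mutant cluster holds roughly 36% as much Gal4 above the surrounding level as a wild-type one, about 2.7-fold less, assuming equal fluorescence per molecule. Because a product of medians need not equal the median of the products, I would calculate the integral for each spot and compare those medians for the final figure.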